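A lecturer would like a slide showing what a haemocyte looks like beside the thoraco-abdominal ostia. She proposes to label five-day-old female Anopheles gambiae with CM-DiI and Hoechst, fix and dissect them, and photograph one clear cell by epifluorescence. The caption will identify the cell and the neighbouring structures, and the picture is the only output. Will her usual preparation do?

The cells seen after dissection are those that both remain attached and stay distinguishable. Near the thorax this can be fewer than were visible intact, in all likelihood because torn flight muscle takes up CM-DiI and obscures some. Any estimate of numbers at the junction or in the first segment therefore calls for counting through the unopened dorsal cuticle.

An illustration requires just one recognisable cell, and some remain visible after cutting. She infers no count, so missing cells cannot mislead her. She should dissect as usual and photograph a clear, doubly labelled cell 9–18 µm across.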